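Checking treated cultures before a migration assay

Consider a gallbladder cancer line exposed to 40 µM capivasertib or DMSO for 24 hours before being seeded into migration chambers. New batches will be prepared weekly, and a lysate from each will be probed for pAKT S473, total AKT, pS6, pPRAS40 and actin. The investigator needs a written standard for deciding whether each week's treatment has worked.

The standard should rest on downstream phosphorylation. Although constant total AKT seems a natural control, a day of capivasertib at this concentration can lower the protein, so insisting on constancy can disqualify properly inhibited cultures.

Begin with about three independent pilot experiments, checking viability in parallel. Express each target separately:

Fold change = (target/actin in treated cells) / (target/actin in DMSO cells).

Use the treated values and the scatter among DMSO replicates to choose limits that pass treated samples and fail DMSO compared with DMSO. Fix these before measuring migration. The standard then reads: "Accept an evenly loaded batch whose pS6 and pPRAS40 fall below their limits. Total AKT may be reduced or unchanged."

Capivasertib usually increases pAKT, but take the expected direction from the pilots. Avoid relying on pAKT/total AKT, since losing half the AKT doubles that ratio without any gain in pAKT. If every band fades, including actin, investigate underloading, degradation or cell death.

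Acceptance establishes pathway inhibition. It does not prove that altered migration at this high dose is specific to AKT.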